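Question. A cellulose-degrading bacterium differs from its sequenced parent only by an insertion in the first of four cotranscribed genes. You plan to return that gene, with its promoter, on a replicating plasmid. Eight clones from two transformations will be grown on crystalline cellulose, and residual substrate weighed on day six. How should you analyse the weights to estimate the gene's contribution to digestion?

Model answer. A second-site mutation, the customary objection, is excluded by the genome sequence.

The estimate assumes that the treatment alters one variable, yet the treatment is DNA homologous to the mutated region. Homologous copies can exchange, so several functions may be restored together and counted as one. Here the insertion may silence three further genes, and a crossover could reconnect them to a promoter. Subtracting the empty-vector result would then overstate the first gene's contribution by an unknown amount, since that control lacks the homology. Tight agreement among eight clones would only make the wrong estimate look precise.

A replicating plasmid with the disrupted gene alone can restore downstream expression throughout independently obtained clones, probably by recombination. Each clone must therefore be classified before any averaging. Immunoblot a downstream protein from the assayed cultures, beside wild type, mutant and vector control. Test for integration by Southern blot or junction PCR, and for repair with primers outside the cloned region. Recovery in clones whose downstream genes stay silent can be attributed to the supplied gene. Where expression returns, report an effect of the operon, and obtain the single-gene estimate from a complemented, unmarked in-frame deletion with downstream expression verified.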